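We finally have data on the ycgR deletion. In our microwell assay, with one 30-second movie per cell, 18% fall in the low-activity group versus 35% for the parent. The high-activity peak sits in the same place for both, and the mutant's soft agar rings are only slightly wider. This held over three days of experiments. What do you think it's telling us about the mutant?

If your wells are cell-sized, my best guess is that the mutant spends less time in slow spells, with little change in top speed. Tightly confined swimmers can alternate between high and low activity, so both percentages may overcount slow cells. YcgR brakes the motor and alters its switching when c-di-GMP is high, so losing it could mean fewer slow spells or easier escape from walls. One short movie cannot distinguish that from fewer permanently slow cells, and the score is not a calibrated speed.

- Film individuals for five to ten minutes and score sliding 5-second windows. Movement between groups indicates temporary states. Compare time spent slow, spell durations and the fraction of cells that stay slow throughout.
- Track both strains in a deep chamber. If the difference disappears, it depends on confinement, whereas a slow tail in the parent alone supports braking.
- Complement ycgR to confirm the cause.

Slightly wider rings fit either explanation, so for now report fewer low-activity observations.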